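How can mouse and human chromosome ends give equally long fragments when the mouse telomeres are shorter? A gel sizes the whole fragment, and mouse fragments carry far more neighbouring DNA because cutting sites are scarce. Whenever a measurement takes in more than its target, the target looks too large, especially if it is the lesser part.

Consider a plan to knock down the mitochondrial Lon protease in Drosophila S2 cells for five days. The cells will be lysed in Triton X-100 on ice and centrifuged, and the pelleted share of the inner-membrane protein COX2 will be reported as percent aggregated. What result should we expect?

The pellet corresponds to the whole fragment, and resistant aggregates to the telomere within it. The remainder could be COX2 in undissolved membrane or loose clusters. We should therefore suspect that knockdown will raise the pelleted share by more than it raises resistant aggregation. Flanking DNA cancels between mice of one strain, but this remainder may grow with the treatment, so subtracting the control is insufficient.

In mammalian cells depleted of LONP1, sonication largely frees COX2 that mild detergent leaves behind, while aggregated matrix proteins stay insoluble. To find out whether fly cells agree, divide each lysate and sonicate one portion before centrifugation, beginning with eight 5-second pulses on ice. Spin both at 20,000 × g for 15 minutes, confirm that a known aggregate still sediments, and count only the excess COX2 that survives as evidence of aggregation.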